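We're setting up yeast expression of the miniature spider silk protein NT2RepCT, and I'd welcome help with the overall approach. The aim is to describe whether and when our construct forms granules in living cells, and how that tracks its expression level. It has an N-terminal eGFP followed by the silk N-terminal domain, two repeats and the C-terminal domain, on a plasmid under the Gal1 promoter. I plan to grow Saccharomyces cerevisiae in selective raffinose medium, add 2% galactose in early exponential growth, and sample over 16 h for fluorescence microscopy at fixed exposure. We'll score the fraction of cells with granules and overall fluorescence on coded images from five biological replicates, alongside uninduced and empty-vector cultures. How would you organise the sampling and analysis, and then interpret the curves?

GFP imaging works best when the tag leaves assembly alone. Your silk C-terminal domain already dimerises, so eGFP's weak self-association could lower the threshold for clustering. However, eGFP alone is normally diffuse in yeast, and your aim is to describe this fusion, so the design holds. An eGFP-only control and an A206K variant would matter if you later attribute granules to the silk itself.

Routine mounting also assumes that a protein tolerates brief starvation. Your N-terminal domain dimerises on acidification, and starved yeast acidify their cytosol. This should be minor if you image promptly in galactose medium and keep cultures from saturating.

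I would sample at 0, 1, 2, 4, 6, 8, 12 and 16 h, recording OD and choosing an exposure that leaves late samples unsaturated. Take z-stacks, subtract empty-vector autofluorescence, and score granules and mean fluorescence in the same cells. Plot both against time, then plot granule frequency against single-cell fluorescence, since plasmid copy number varies.

Expect fluorescence to rise within a few hours, with any granules appearing first in brighter cells. A common intensity threshold across times supports concentration-dependent assembly, whereas more granules later at equal brightness suggests slow assembly or changing physiology. The curves will not distinguish liquid droplets from solid aggregates.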